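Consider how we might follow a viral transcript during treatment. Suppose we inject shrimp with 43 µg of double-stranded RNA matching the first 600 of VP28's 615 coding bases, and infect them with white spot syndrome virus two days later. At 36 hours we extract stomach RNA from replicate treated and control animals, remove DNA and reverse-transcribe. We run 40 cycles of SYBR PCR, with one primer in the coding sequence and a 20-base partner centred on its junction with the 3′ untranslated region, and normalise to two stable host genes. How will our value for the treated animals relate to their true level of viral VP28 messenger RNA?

Only your treated animals contain injected RNA, so any signal from it would not cancel against the controls or host genes. It could well persist and be reverse-transcribed, but exponential amplification needs both primer sites. Your junction primer covers about coding bases 606–615 and ten untranslated bases, whereas the injected sequence ends at 600. It therefore has no site there. The coding primer can copy that material only linearly, which is unlikely to give appreciable signal or exhaust the primer after dilution through the animal.

Treated animals will also contain more cleaved VP28 message. Fragments spanning the whole amplicon would count as intact transcript, making knockdown look slightly weaker, but such fragments are normally degraded quickly and should contribute little. Viral DNA does carry both sites, but you remove it, which a no-RT control will confirm.

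Your value should therefore track the true viral VP28 messenger RNA level, relative to the host genes, without meaningful inflation from the injected RNA. If treatment works, it will be correspondingly lower than in controls, possibly below detection. Check melt curves for late primer-dimer signal, and include a dsRNA-injected, uninfected sample, which should be negative.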